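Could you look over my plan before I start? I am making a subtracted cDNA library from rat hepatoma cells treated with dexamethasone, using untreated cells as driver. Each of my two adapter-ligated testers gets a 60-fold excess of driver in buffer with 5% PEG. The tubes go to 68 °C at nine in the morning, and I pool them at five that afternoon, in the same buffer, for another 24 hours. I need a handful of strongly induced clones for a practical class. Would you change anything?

The usual approach keeps one buffer throughout, and its flaw appears when the first hybridization is long. Beyond roughly 18 hours, annealing can be so nearly stalled that pooling yields too few hybrids with both adapters to amplify. Such a schedule needs PEG raised from 5% to about 15% for the second step.

Your first hybridization lasts eight hours, so enough single strands should remain to pair after pooling. Go ahead as planned.

Denature the two mixtures under oil in the morning, and combine them at five without melting them again. After the second incubation, dilute, fill in the ends and run nested suppression PCR. Look for product on a gel, then compare it with the starting cDNA by qPCR or dot blot. A transcript known to be strongly induced in your cells should rise, and abundant and rare shared transcripts should end up at similarly low levels.

A short first step gives only moderate enrichment, so screen your colonies. That is a reasonable trade for a few strongly induced clones.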